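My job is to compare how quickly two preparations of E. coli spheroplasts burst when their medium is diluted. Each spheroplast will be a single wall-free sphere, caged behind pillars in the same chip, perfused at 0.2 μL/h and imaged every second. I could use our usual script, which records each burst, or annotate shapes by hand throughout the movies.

Timing rounded membranes in a current makes me think of attachments giving way. When liquid pulls an object off its support, later observations can describe something different. In β-lactam-treated rods, flow can free a bulge from its cell, after which it stops growing and lingers. This probably inflates lifetimes, and calls for separate detachment scores and a flow-only baseline.

But that needs a bulge joined to a walled parent. Each of my spheres is the whole cell, with no such junction to break, and the cage keeps it in view. I will use the script, time from the dilution to each burst, and compare the two distributions.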